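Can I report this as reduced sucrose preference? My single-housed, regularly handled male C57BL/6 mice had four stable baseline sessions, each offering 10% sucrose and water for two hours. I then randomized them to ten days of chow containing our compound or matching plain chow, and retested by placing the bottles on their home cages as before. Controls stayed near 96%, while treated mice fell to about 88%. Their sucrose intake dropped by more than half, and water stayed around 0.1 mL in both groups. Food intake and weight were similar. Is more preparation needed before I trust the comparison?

Your compound went in through the chow, so nobody injected these mice before the bottles went on. That matters because an unfamiliar intraperitoneal injection just before a short test can push up water drinking and lower preference with sucrose intake nearly untouched. In that situation, you would give vehicle injections daily until water on injected days returned to normal. Your mice had no injection to get used to, and their test followed the same routine as their baseline. You can go ahead with the ordinary analysis.

1. Correct the readings from both bottles for drip, using the losses from an empty cage, if you haven't already. Apply your usual rule for leaking or blocked spouts equally to both groups.
2. Calculate preference for every mouse and session as 100 × sucrose / (sucrose + water). Average the four sessions before the diet change to give each animal one baseline value.
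3. Compare the diets at retest, adjusting for baseline, with the mouse as the experimental unit. Give the difference and its confidence interval. Percentages bunch up near the ceiling, so check the residuals and show the individual points.
4. Present sucrose and water volumes next to the percentage. In your case they support the straightforward reading, since sucrose fell, water held steady and the concurrent controls stayed where they were.
5. Include food intake and body weight. Food intake lets you estimate the dose received, and both help readers judge whether the animals had a general loss of appetite.

If the group comparison supports the difference, report that dietary treatment reduced sucrose intake and preference. As always with this test, calling it anhedonia is a further interpretation, because a compound could also alter taste or the appetite for sugar calories. There is no reason to add saline injections or extra weeks of preparation to this design.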